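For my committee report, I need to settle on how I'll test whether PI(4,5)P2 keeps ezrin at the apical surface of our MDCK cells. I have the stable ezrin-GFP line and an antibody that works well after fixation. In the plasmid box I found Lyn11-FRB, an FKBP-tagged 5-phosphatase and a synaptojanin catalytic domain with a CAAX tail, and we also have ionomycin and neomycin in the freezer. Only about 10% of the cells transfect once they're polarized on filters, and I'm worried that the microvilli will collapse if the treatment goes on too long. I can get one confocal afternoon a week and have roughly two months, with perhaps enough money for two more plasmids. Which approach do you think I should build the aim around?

Build the aim around rapamycin recruitment of your FKBP 5-phosphatase to Lyn11-FRB. Depletion takes about a minute, so you can ask whether ezrin leaves before microvilli collapse. For live imaging, 10% transfection is workable and provides untransfected neighbors as controls.

- Spend the money on a matched phosphatase-dead construct and a PLCδ1 PH sensor in a spare color, such as iRFP.
- Use the first two weeks to confirm apical recruitment and sensor loss, since Lyn11 may favor the basolateral membrane. Mount cut filters cells down, with spacers.
- Image at 37°C, taking short apical stacks every 20 seconds for two minutes before and ten minutes after adding 100 nM rapamycin.
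- Measure apical over cytosolic ezrin in about 20 cells per condition across three preparations. Compare starting ratios with untransfected neighbors, and try less anchor if they are lower. Lyn11-FRB itself might displace some ezrin, which the dead control would miss.
- Fix parental cells at 0, 2 and 10 minutes after the same treatment, and stain with your antibody and phalloidin. Ezrin loss from intact microvilli is your strongest evidence.

If cotransfected cells are too rare, transfect just before seeding at confluent density and image three to four days later.

Ionomycin is the fallback if apical recruitment fails, though calcium also disrupts microvilli independently. I would keep synaptojanin-CAAX only for checking a negative result without the anchor, because chronic depletion confounds ezrin loss with collapse. Skip neomycin because it enters cells poorly.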